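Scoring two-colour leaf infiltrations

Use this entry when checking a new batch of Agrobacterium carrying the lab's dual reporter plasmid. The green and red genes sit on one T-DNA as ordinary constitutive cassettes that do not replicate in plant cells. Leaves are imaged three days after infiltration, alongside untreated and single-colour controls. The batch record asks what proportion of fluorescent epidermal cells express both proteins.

Double-positive fractions can mislead when they are converted into numbers of replication founders, because linked replicons may start at unequal rates despite arriving together. These cassettes do not replicate, and the record asks only for observed co-expression. The ordinary percentage is the right answer.

1. Set each channel's threshold using untreated leaves, so that autofluorescence is not scored as expression.

2. Check the single-colour controls for bleed-through, which would create false double positives.

3. Choose fields within the infiltrated patch before looking at their colours, and avoid the syringe wound. This keeps bright or damaged areas from biasing the sample.

4. For each leaf, divide the number of cells showing both colours by the number showing at least one. This directly measures the requested proportion, so no Poisson conversion or colour-share fit is needed.

5. Average across plants and resample whole plants for an interval, because neighbouring cells share infiltration conditions.

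6. Enter the result as co-expression among fluorescent cells, so that readers know dark cells were excluded.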